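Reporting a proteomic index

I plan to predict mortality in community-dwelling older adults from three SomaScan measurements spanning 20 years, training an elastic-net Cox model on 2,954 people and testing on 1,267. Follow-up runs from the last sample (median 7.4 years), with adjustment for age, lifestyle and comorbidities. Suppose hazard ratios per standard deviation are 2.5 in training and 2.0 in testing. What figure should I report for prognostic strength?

Your two estimates correspond to log hazard ratios of about 0.92 and 0.69, so roughly three quarters of the training effect survives in new people. That is unsurprising when an elastic net selects among thousands of protein measurements, because the training estimate benefits from fitted noise even after penalisation. The test estimate avoids that optimism provided selection and tuning used only the training set. If roughly a quarter to a half of your test participants die, you will have about 300 to 600 events, giving a rough 95 percent interval of 1.8 to 2.25.

I would also consider whether people already close to death at the last draw drive the association. Terminal illness can change plasma proteins over months to a couple of years, whereas your median follow-up is 7.4 years in people living in the community. Suppose, as a rough illustration, that 15 percent of deaths occur early and carry a hazard ratio as high as 4. Weighting the log hazard ratios by events, the remaining deaths would still need a ratio near 1.8 to give 2.0 overall. Early deaths would have to be a much larger share, or extraordinarily predictable, to explain the result. Besides, detecting existing illness beyond recorded comorbidities is legitimate prognostic information. It would matter more if you claimed that the proteins cause death. Excluding the first two years is a reasonable secondary analysis, and I would expect only modest attenuation. Starting the clock at the last sample is correct, since everyone had to survive until then to supply all three measurements.

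Report the test-set hazard ratio of 2.0 per standard deviation, with its actual confidence interval and the adjustment variables. Describe it as internally validated over a median of 7.4 years among older adults who reached the third sample, and give 2.5 only as the optimistic training estimate.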